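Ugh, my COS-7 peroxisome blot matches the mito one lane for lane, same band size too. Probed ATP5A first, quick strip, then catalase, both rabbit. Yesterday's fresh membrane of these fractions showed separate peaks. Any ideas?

You're almost certainly seeing ATP5A again. A quick strip often leaves primary behind, and your anti-rabbit secondary picks it up. ATP5A runs at about 55 kDa and catalase at about 60, so they're easily confused. Yesterday's separate peaks suggest that your fractions are fine.

To confirm, strip again, reblock and probe with secondary alone. Bands mean that antibody is still bound, although a blank could just mean the second strip worked.

The cleanest fix is a fresh membrane for catalase. If sample is short, strip in 2% SDS, 62.5 mM Tris pH 6.8 and 100 mM mercaptoethanol for 30 minutes at 50°C in a hood, wash well, and check with secondary alone before reprobing. In future, mouse anti-ATP5A with rabbit anti-catalase and two-colour detection avoids stripping altogether.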